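When is a wall not a wall? In confocal images of porous gels, fluorescent droplets stranded inside pores look like boundaries to the measuring software, which reports diameters that are too small. Better thresholding cannot help, because the droplets really are bright. Detecting a feature correctly does not establish its identity.

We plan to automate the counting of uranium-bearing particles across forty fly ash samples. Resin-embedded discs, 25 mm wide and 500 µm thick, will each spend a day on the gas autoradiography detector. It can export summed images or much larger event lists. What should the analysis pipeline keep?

A summed image offers only appearance, so look-alikes are counted along with their targets. Our stranded droplets may be air pockets, which can generate weak hotspots in sections over about 100 µm, probably through discharge. If ash discs contain them, counts will run high. Spectra and moving the disc cannot reliably exclude them, and whereas droplets are recognised in three dimensions, pockets are recognised in time.

1. Polish below 100 µm where practical, and blow off dust.
2. Keep complete event lists, including the first hours.
3. Sort each spot's events into about 25 time bins.
4. Flag a 4–10 hour rise and plateau as a probable pocket, and fading as dust or electronics.
5. Count steady spots, and report low-count profiles as unresolved.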